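A pale colony of the skin yeast Malassezia furfur is easily written off as a poor pigment producer. Yet a strain that barely colours on plain Tween 80 agar can turn brown on other media. Sulfate encourages pigment, and that agar has no added sulfur, which possibly explains the failure.

Muscle physiologists can be similarly misled. An isolated mouse muscle stretched in a simple nutrient buffer sends its growth signals but shows no clear rise in protein production. In complete medium it does both, perhaps thanks to extra nutrients. In each case, an apparent inability belongs partly to the food.

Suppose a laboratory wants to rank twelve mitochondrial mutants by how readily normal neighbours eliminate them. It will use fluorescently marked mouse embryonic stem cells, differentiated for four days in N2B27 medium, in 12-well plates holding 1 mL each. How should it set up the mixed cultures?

This ranking also depends on what a medium allows, and the number of cells sharing it determines how long its ingredients last. A depleted well would be the counterpart of the plain agar or buffer, and absent killing the counterpart of absent pigment or protein. Vulnerable mutants could be ranked as resistant.

The analogy cannot tell us why hunger would help them. These cells survive through a stress response, and neighbours appear to make them absorb more of the amino acid proline, which turns it off. Crowding can therefore protect them, probably by exhausting proline. Nor is richer always better here, since an extra 0.5 mM kills normal cells too.

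Start sparsely, with 40,000 cells of each type per well, and replace medium containing about 0.2 mM proline daily. Because laboratories have had mixed results, first try half and double that number with a known loser. Compare its expansion in mixture with its expansion alone at equal total density, and rank the mutants where elimination is greatest and unmixed cultures remain healthy.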